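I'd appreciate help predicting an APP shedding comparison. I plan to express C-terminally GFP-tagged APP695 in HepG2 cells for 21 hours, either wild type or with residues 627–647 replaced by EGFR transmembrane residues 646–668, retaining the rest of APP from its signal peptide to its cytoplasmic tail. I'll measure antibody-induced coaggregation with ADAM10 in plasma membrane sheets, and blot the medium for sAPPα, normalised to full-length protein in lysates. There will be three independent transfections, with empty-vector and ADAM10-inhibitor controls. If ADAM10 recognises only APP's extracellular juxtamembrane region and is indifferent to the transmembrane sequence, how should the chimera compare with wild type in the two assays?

The blot responds to ectodomain that has been cleaved and released, while coaggregation reports whether APP and ADAM10 move together when antibodies patch the membrane. In APP695, α-cleavage occurs between residues 612 and 613. Replacing 627–647 therefore preserves the cleavage site, the usual sAPPα epitope and essentially the same spacing from the membrane.

An inverted chimera would hide that site in the cytosol and lose both signals, mimicking failed recognition. However, a substantial fraction would have to invert, and there is little to drive that. APP's retained signal peptide sends the ectodomain into the ER lumen before the transmembrane segment is made. The EGFR segment normally stops transfer in that same type I orientation, and APP's three lysines immediately after it remain to anchor the cytoplasmic side. Inversion can reasonably be dismissed.

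Reduced surface delivery could also lower shedding per unit of total protein. With the ectodomain and cytoplasmic sorting signals intact and a natural plasma membrane helix inserted, a large defect is unlikely. The mature glycosylated band and the fluorescence of the sheets would help reveal one.

Conversely, signal might persist without ADAM10 acting on the chimera, because HepG2 cells shed endogenous APP and other proteases can contribute. The planned controls address this: if the chimera were not a substrate, its medium would show no inhibitor-sensitive sAPPα above empty vector. Overexpression should make that distinction clear.

Under the stated hypothesis, the chimera should coaggregate with ADAM10 about as well as wild type and release about the same amount of sAPPα per full-length protein, with similar suppression by the inhibitor. The inhibitor need not abolish coaggregation, since association does not require catalysis. A clear fall in both assays at comparable surface expression would argue against the hypothesis and implicate APP's transmembrane segment.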